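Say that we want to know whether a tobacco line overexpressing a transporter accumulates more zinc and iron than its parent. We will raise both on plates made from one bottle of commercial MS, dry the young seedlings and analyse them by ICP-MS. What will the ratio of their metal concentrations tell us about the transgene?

Each reading comes from a genotype growing on a medium. At a fixed age, write the concentration as M(g,c) = B(g) × F(g,c), where B is genotype g's value without citrate and F is its fold response to citrate level c. Dividing gives:

R(c) = R(0) × F(line,c) / F(parent,c).

Using one bottle equalises c, but the last factor disappears only if both genotypes respond alike. In Arabidopsis seedlings they need not: citrate lowers iron and can bring out a zinc deficit in a mutant. Whether tobacco behaves similarly is not established, so check. Nor can we assume c is zero, since one commercial MS reportedly has 50 µM.

First read the complete formulation, counting ferric citrate too. With no citrate, we are measuring R(0) and can use the bottle. If citrate is present or undisclosed, measure R(c) directly. Prepare MS from its component salts, split it into 0, 50 and 100 µM citrate portions at pH 5.7, and grow both genotypes on these and the premix in triplicate. Test the genotype-by-citrate interaction on log concentrations.

Keep the premix if R is constant, seek another ingredient if only the premix differs, and report the transgene's effect as conditional if R varies with citrate.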